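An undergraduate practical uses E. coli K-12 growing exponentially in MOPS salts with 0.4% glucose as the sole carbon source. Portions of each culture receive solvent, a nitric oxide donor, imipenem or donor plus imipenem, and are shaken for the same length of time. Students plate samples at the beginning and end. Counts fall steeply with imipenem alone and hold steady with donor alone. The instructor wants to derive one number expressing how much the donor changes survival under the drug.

Begin with what a plate measures. If a volume v of a sample diluted by a factor D gives C colonies, the viable concentration is N = C × D / v.

During treatment, the population changes at a net rate of loss k(t), so dN/dt = −k(t)N. Integration gives N(final) = N(initial) × exp(−K), where K is that rate accumulated over the exposure. Survival is therefore S = N(final) / N(initial) = exp(−K), and the starting concentration drops out.

The donor's effect is the difference in K between the two portions that received imipenem. Dividing their survivals and taking the logarithm isolates that difference:

P = log10(S with both / S with drug alone) = (K with drug alone − K with both) / 2.303.

Now ask whether the conditions could make this difference misleadingly small. Killing appears to depend on proton motive force, which nitric oxide lowers by inhibiting respiration. Enteric cells in rich broth seem to compensate through fermentation or other electron acceptors, leaving the two values of K close together. Had the class used broth, a P near zero would need a repeat in minimal glucose medium, an uncoupler control and a membrane potential reading.

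These cultures, however, are already living on salts and glucose. The source of that masking is absent, and the ordinary ratio serves as it stands.

The students should thus convert colonies to concentrations, find S for all four portions, and check that the solvent control grew. The other controls already establish that the drug kills and the donor does not. They then calculate P for each independent culture and report its mean and spread. A value of 0 means unchanged survival, and 2 means a hundredfold increase.

The result describes this donor dose and exposure time in MOPS glucose. Since K includes every influence on viable numbers, P measures protection without distinguishing depolarization from growth arrest.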